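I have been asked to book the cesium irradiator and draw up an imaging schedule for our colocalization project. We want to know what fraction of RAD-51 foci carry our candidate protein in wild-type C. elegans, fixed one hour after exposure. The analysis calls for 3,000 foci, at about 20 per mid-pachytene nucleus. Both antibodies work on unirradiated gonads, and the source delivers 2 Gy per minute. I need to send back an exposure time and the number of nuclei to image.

The usual calculation divides 20 foci by 2 to 2.3 breaks per nucleus per Gy, but those yields overpredict induced foci about threefold. Its answer, roughly 10 Gy, would leave me with about 12 foci per nucleus and well short of our total.

I should work from focus counts, which rise by only about 0.7 per Gy. The dose is (20 − 5) / 0.7, or about 21 Gy. My provisional answer is therefore 10.5 minutes and 150 nuclei.

Results differ between laboratories, so I will first book a pilot at 0, 10, 20, 30 and 45 Gy. I will irradiate 22 to 24 hours after L4, fix an hour later, and count deconvolved stacks from at least six gonads per dose across two replicates, leaving out apoptotic nuclei. Then I will interpolate the dose and confirm it in fresh worms.

If we need more foci, I will add nuclei before exceeding 30 Gy. We want representative intermediates, and by 60 Gy foci lose their normal bias toward the outer thirds of chromosomes.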